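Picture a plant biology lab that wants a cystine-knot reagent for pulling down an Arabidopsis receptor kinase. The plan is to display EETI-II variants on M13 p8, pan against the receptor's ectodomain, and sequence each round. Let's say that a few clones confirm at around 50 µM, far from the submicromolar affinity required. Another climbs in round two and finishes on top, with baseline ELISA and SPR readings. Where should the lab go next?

Most of you would cross off the negative clone and improve the best positive one. But a screen tells you only whether binding is detectable today. In p8 knottin selections, a dominant clone can be a real, very weak binder whose descendants improve a hundredfold. We know that from a lone example on a different receptor, so the lab should ask its own phage.

Take equal amounts of that clone and the unmodified scaffold. Pan each once, with and without ectodomain, and titer directly, with no amplification. Does recovery depend on the receptor, and does it beat the scaffold? If not, put the clone away.

If it does, the first thing to try is maturing it side by side with the best confirmed binder. Scan all the non-cysteine positions with NNK. Let the results guide full randomization of the loops you never varied, and softly randomize the original loops separately. Do that on p8, and only afterward move to monovalent p3 and diversify again. Finally, make folded peptides from both families and let SPR pick the reagent.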